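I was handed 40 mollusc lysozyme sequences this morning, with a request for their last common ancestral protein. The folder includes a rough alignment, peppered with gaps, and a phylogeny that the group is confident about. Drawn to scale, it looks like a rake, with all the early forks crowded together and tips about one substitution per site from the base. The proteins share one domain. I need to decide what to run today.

The rake shape is what catches my eye. Short internal branches, long tips and plentiful indels are the conditions under which aligners stop being interchangeable, and my target sits right at the base.

That makes me careful about where the phylogeny goes. Given to PAGAN or Clustal Omega as a guide, it could improve most ancestors and spoil the one I need, even if every branch is right. PRANK profits from it all the way down.

I will therefore lead with MAFFT L-INS-i, using `--localpair --maxiterate 1000`, because I expect a somewhat better root than even guided PRANK gives. Guided PRANK will be my comparison. Both alignments go untrimmed into marginal reconstruction on the group's phylogeny, with gaps inferred by likelihood.

Then I will flag differences and compare lengths with modern lysozymes. I fear underalignment more than overalignment, because split columns probably turn into residues that never existed.

My expectations derive from idealised simulations. If the choice is close, I will simulate on this rake and see which pipeline recovers its root.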